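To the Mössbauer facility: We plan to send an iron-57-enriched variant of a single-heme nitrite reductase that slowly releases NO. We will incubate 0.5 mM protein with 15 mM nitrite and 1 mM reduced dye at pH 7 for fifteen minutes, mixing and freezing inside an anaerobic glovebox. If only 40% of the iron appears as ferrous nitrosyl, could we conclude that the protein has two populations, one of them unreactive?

Reply: Air oxidation would be our usual concern, but your glovebox covers that. We would look instead at your reliance on a small, consumable reserve to maintain a complex that comes apart. As such a reserve runs down, vacated sites stay vacant, and identical molecules can look like two populations.

Your reserve is the dye, which is spent replacing lost NO. The nitrosyl fraction could thus come out low even if every molecule is competent. Cytochrome c nitrite reductase variants behave this way in EPR samples, and can also take over an hour to fill. We can only suspect the same of your protein, but that is enough to leave your conclusion unsupported.

Please test whether excess free NO pushes the binding equilibrium back. Reduce for 30 minutes and freeze one portion. Give the rest the NO donor diethylamine NONOate at about 2 mM, roughly enough to saturate the solution with NO, cap it, and wait another hour. These values are borrowed from more dilute samples, so check that your buffer holds its pH against the alkaline donor stock, and adjust the wait to the heme's optical plateau in a dilute rehearsal. Send us both cups. If the supposedly unreactive sites are merely empty, the nitrosyl component should grow in the second.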